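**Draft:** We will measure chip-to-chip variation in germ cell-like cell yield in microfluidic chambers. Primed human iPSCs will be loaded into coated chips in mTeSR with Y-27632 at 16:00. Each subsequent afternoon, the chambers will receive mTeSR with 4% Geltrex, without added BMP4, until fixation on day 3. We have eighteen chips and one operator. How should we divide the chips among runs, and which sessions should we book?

**Comments:** The timetable builds in a day's wait before the inducing material first reaches the cells. If lineage is decided early, such a wait can redirect every replicate alike, and replication will never expose it.

In ordinary wells, a Geltrex overlay at 24 hours gives epiblast-like or amniotic cysts without germ cell-like cells, while one at about 2 hours gives them alongside amnion-like cells. The cause is unidentified, and confined chambers may behave differently, but I suspect you would collect eighteen zeros and blame the device. Settle the timing before spending chips on variation.

1. Move loading to 10:00, and book a second session at 12:00 that day.
2. In that session, gently introduce cold-mixed 4% Geltrex in mTeSR with 10 µM Y-27632.
3. Book 10:00 daily for fresh overlay, omitting the inhibitor from 24 hours after loading.
4. Use six chips as a pilot, with two each first overlaid at 2, 12 and 24 hours. This needs one 22:00 session. Compare the fractions positive for TFAP2C, SOX17 and NANOG on day 3.
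5. Divide the other twelve among three independent runs, holding each chip to the 2-hour interval unless the pilot favours another.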